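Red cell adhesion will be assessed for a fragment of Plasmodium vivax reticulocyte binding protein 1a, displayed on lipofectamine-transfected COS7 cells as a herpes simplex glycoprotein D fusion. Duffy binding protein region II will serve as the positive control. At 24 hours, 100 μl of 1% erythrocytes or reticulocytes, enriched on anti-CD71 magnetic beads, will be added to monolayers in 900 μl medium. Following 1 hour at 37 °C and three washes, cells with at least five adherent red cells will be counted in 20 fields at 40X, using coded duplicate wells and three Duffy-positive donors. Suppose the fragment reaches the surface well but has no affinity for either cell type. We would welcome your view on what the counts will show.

It helps to follow the red cells from the tube to the count. Your 100 μl of 1% suspension contains roughly ten million cells, enough to carpet a small well as they settle during the hour. Nearly every COS7 cell will therefore be touched by red cells, and the count depends on which contacts survive washing. Without an adhesin, red cells have little grip on COS7 cells, so almost all leave with the three washes.

Could nonspecific sticking still produce rosettes? A few red cells will remain in gaps, at well edges or on cells damaged by transfection. To score, however, at least five must stay on one COS7 cell. Scattered stragglers rarely achieve that, and it would take visibly poor washing to approach the dense rosettes of a real ligand. Residual lipofectamine is unlikely to supply that much adhesion after a day, and the glycoprotein D segments used for display are not red cell adhesins.

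The reticulocytes may also carry anti-CD71 beads into the well, and COS7 cells have their own transferrin receptor, so bridging is conceivable. It would require the antibody to recognise the monkey receptor and enough unoccupied, accessible antibody to hold several cells through washing. With the usual tiny separation beads lying against a receptor-rich reticulocyte surface, I would expect little of this. It would show up as reticulocyte rosettes on untransfected cells as well, which a mock-transfected well would readily reveal.

I expect the fragment to give zero or only an occasional rosette across 20 fields, with both erythrocytes and reticulocytes and for all three donors. Duffy binding protein region II should give plentiful, obvious rosettes with both preparations, possibly more with reticulocytes. Given good surface expression and that working positive control, you can read the result as no detectable binding by this fragment.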